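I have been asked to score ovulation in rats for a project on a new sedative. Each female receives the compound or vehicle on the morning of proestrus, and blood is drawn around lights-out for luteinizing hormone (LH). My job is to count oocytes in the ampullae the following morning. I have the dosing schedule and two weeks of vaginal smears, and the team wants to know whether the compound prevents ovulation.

I need to think about what a zero would mean. Oocytes only pass through the ampulla, so a rat that ovulated ahead of schedule could have flat evening LH and an empty ampulla. I would wrongly call her blocked.

I will therefore remove both oviducts intact, with the ovary and a little uterus, at an hour when vehicle controls have cumulus-enclosed oocytes in swollen ampullae. Working in buffered saline under the dissecting microscope, I will puncture swollen ampullae and count. Wherever one is flat or empty, I will tease open the entire oviduct, recording oocyte number, position and any damage.

Ampullary oocytes will mean roughly normal timing, and oocytes further down will suggest early ovulation. Only two fully searched, empty oviducts will count as no ovulation detected by collection, which still allows a later one. LH gets its own column.

The evidence for this comes from limited work in stressed mice, so I cannot assume a frequency in sedated rats. If I find downstream oocytes, I will request an earlier collection in another cohort to check the timing.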